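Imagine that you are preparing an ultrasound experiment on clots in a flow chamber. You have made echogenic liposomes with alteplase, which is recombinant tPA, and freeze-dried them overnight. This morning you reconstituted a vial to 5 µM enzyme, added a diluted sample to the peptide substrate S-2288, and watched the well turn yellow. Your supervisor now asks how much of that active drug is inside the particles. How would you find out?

Most of you would add detergent and call the increase “inside.” But some of that yellow may already have come from inside. In these liposomes, enclosed tPA can work on small substrates, and your subtraction would assign it to the outside.

So use something bigger to tell the pools apart. Incubate one aliquot for five minutes with a fourfold molar excess of active PAI-1, a protein inhibitor, and another with buffer. Dilute, measure initial rates, and divide the inhibited rate by the uninhibited one. Multiply by 100, and you have the enclosed percentage.

“Surely the inhibitor just failed,” you say. Then repeat the pair with 0.5% Triton added first. If survival collapses to a few percent, the liposomes were providing protection. That leftover activity was your measurement. Confirm, too, that it withstands more PAI-1 and that free tPA is shut down.

Laboratories disagree about how much lysis adds, so test your own particles with S-2288. If lysed activity, corrected for Triton's effect on free enzyme, clearly exceeds intact activity, divide the rate that PAI-1 removed from intact liposomes by that corrected total. This is the outside fraction, and the remainder is enclosed.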